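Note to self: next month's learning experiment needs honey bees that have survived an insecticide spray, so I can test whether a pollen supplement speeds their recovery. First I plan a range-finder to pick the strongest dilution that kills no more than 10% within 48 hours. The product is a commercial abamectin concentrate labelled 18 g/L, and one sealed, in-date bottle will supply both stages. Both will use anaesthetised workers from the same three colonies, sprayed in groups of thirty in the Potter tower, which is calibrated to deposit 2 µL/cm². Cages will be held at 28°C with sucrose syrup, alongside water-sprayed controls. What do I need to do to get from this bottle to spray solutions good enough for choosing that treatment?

The bottle is labelled 18 g/L, and the tower deposits 2 µL/cm², so a thousandfold dilution gives 18 mg/L and a nominal 36 ng/cm². The range-finder only has to identify a dilution that I can make again next month with about the same effect.

Assaying the concentrate matters when a dose must transfer between products or laboratories, or support a formal toxicity value. Here one sealed, in-date bottle supplies both stages. If it really holds 16 g/L, both stages share that error, and the chosen dilution still works. Chemical analysis would not change my choice.

The formulation's solvents and surfactants may contribute to mortality, but I want survivors of the product, so water controls are suitable. Anaesthesia, colonies, group size and holding conditions also carry over, and the tower is already calibrated. Appreciable decay within a month is unlikely in a concentrate kept capped, dark and stored as labelled.

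What could differ between days is the diluted spray. Abamectin is light-sensitive and barely soluble in water, so it depends on the formulation to stay dispersed. The product is designed for mixing with water, however, so ordinary handling should suffice without extra solvent.

I will shake the bottle, make 1 mL up to 100 mL with the water used for controls, and obtain a nominal 180 mg/L stock. Threefold serial dilutions down to about 0.08 mg/L give eight concentrations, which I expect to bracket the threshold. I will spray water first and then work from weakest to strongest, with a cage from each colony at every level.

My plan is to trust the label, dilute by volume and repeat the same written recipe next month, reporting concentrations as nominal. My two precautions are to prepare solutions fresh in foil-wrapped glass on each spraying day, and to remix each immediately before loading the tower. I am confident that this is good enough for choosing the treatment.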